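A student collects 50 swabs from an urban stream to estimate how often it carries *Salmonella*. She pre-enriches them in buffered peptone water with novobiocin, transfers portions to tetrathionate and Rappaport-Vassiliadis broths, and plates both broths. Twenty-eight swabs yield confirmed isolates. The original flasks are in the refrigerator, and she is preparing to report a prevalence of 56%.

**Which cultures should she streak directly onto XLT-4 before reporting?**
She should streak the 22 broth-negative pre-enrichments, incubate at 37°C, read at 24 and 48 hours, and confirm suspect colonies.

**Why are two negative broths insufficient?**
Both can fail while the flask still contains culturable *Salmonella*. Limited evidence suggests this can hide a tenth or more of positives, depending on season. Her plates will check that locally.

**What should she report?**
If d additional swabs are confirmed, prevalence is (28 + d)/50. Only swabs negative by all three routes are "not detected."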